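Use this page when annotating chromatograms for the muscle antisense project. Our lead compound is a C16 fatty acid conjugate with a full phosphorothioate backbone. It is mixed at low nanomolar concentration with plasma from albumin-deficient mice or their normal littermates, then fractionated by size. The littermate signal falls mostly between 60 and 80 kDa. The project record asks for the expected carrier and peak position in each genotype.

1. Leave that peak unnamed, because albumin shares its window with backbone-binding proteins.
2. Measure Kd for albumin, lipoproteins, transferrin and histidine-rich glycoprotein, since tight binding can offset scarcity.
3. Rank carriers in each genotype by w = binding-site concentration/Kd, because neither quantity suffices alone. Sum the shares, w/(1 + Σw), by size.
4. Provisionally expect 60–80 kDa without albumin too, because histidine-rich glycoprotein may outcompete lipoproteins.
5. Check the deficient plasma's trace, then deplete and restore the candidate before naming it, since the supporting evidence is thin.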